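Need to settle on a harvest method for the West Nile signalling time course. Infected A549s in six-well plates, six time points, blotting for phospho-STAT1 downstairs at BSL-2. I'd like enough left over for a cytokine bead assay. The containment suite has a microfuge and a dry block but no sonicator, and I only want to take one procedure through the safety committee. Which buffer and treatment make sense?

I'd use a Triton-based lysis buffer plus moderate heat, since one lysate can then serve both assays without sonication. Use 50 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and 1 mM EDTA, with fresh protease inhibitors, 10 mM sodium fluoride and 1 mM activated orthovanadate.

Wash with cold PBS, drain well, add 200 µl per well and scrape. Leave on ice for 30 minutes, then spin for 10 minutes at full speed in a sealed rotor. Transfer to fresh screw-cap tubes, heat for 30 minutes at a measured 56°C, disinfect the outsides and freeze in aliquots.

Pilot this on uninfected cells given interferon for 30 minutes, with and without heat, and spike in cytokine standards. Heat can cost you phosphoprotein and some analytes, so if recovery is poor, validate detergent alone at room temperature. Settle that before you apply, since unheated Triton or even SDS can leave cell lysates infectious with some enveloped viruses. Heating in 2% SDS at 95°C for 10 minutes recovers nuclear STAT1 better, but sacrifices the bead assay.

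Before anything goes downstairs, validate on infected A549s, because a pass with cell-free virus may not carry over. Use your highest cell and viral load, with detergent removal, blind passages, and cytotoxicity and low-dose virus spike controls. If you want secreted cytokines, include clarified medium brought to 1% Triton and heated identically in the same application, validated as a second sample type.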